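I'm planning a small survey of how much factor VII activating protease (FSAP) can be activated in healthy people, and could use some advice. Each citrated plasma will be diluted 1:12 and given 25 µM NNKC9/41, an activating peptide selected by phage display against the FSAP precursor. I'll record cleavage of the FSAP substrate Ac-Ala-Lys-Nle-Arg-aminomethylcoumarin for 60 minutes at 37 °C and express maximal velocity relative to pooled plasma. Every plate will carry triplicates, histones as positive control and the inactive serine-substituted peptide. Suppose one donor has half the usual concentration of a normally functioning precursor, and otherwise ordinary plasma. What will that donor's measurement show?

A fluorogenic rate assay is simplest with purified enzyme, where nothing else cleaves the substrate and velocity follows enzyme concentration. Plasma adds other proteases and their inhibitors, and here the enzyme must first be generated from its precursor.

Other plasma proteases can cleave after arginine, so some signal might not come from FSAP. To conceal a halving, their contribution would have to rival or exceed the FSAP signal. That is unlikely, because they circulate mainly as zymogens, citrate suppresses calcium-dependent coagulation, and the substrate favours FSAP. A peptide selected to bind the FSAP precursor also has no evident reason to activate them directly. The serine-substituted peptide will reveal spontaneous background, although it would not reveal cleavage triggered only by the active peptide.

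Proportionality also depends on activation and inhibition. At 1:12, the precursor is roughly 10 to 20 nM, so 25 µM peptide is in about thousandfold excess and will not be limiting. C1 inhibitor and alpha-2-antiplasmin remain in excess too, and remove active FSAP at a similar fractional rate in donor and pool, rather than subtracting a fixed amount. Autoactivation does depend on encounters between FSAP molecules, so less precursor can mean a longer lag and a somewhat disproportionately lower peak. Using maximal velocity over an hour accommodates a delay, and any remaining nonlinearity would tend to deepen the deficit.

The donor should therefore show a clearly reduced maximal velocity, roughly half that of pooled plasma and possibly somewhat less, perhaps reached later. The histone response should also be reduced, and the inactive peptide should remain near baseline. Mixing pooled plasma with FSAP-depleted plasma would calibrate the exact relationship. The result correctly indicates less activatable FSAP, although an antigen measurement would be needed to distinguish low concentration from a poorly functioning variant.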